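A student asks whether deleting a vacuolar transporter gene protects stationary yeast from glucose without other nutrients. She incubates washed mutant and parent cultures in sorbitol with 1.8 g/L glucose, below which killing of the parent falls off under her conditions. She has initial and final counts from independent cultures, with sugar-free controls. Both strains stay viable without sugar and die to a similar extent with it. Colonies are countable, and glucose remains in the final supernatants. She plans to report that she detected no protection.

Check the glucose concentration against the parent's response first, because that decides how a negative result can be read.

**Question 1. Does she need to repeat the experiment with less sugar?**

She does not. Protection can be masked when glucose far exceeds the amount needed for full killing. The customary 2%, or 110 mM, is roughly ten times that amount and can obscure around three logs of rescue. Her concentration is 1.8 g/L divided by 180 g/mol, which is 10 mM, and killing weakens below it. There is no excess to remove, so the ordinary comparison of mutant and parent is appropriate.

**Question 2. How should she analyze the counts?**

She should convert colonies to CFU per milliliter using the dilution and plated volume. For each culture, she calculates S = final CFU / initial CFU and takes log10(S). Subtracting the parent's mean log survival from the mutant's gives the protection in logs. She then calculates a confidence interval for that difference, treating independent cultures as the replicates.

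Her existing checks cover the other likely problems. Countable plates show that the strains do not merely share a detection limit. Residual glucose excludes exhaustion, and the sugar-free controls show that the mutant is not dying from the incubation alone. She has no hit to confirm by staining.

**Question 3. What may she conclude?**

If the interval includes zero, she can report, as planned, that the deletion gave no detectable protection at 10 mM glucose. She should state the interval, since its upper end shows how large a benefit could have escaped notice. She should also give the strain background, culture age, density, temperature and duration. Her conclusion applies to stationary cells under those conditions and should not be extended to exponentially growing cells, which die differently.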